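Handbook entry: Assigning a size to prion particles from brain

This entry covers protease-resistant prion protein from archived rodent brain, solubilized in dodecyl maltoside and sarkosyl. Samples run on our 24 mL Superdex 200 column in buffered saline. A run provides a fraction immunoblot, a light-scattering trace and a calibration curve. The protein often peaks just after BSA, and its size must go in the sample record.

Confirm the size by sedimentation before recording it. Large prions apparently stick to the matrix until trailing micelles release them, so calibration can understate mass tenfold or more.

1. Assay from before the void until well past the micelles. Label fractions by volume, because elution order may not reflect size.
2. Inject matched detergent alone, because micelles can dominate scattering.
3. Repeat with both detergents in the running buffer. Earlier elution suggests adsorption.
4. Run load and peak on velocity gradients beside monomer and size standards, including one gradient with detergent. Match sample density to the gradient top to prevent reaggregation. This is the deciding test, since true small oligomers stay high.
5. Assay before and after 300 kDa ultrafiltration. Losses are only supporting evidence, because membranes adsorb protein.
6. If methods disagree, record the sedimentation bound, source, disease stage and standards.

Late-disease protease-resistant particles are mostly hundreds of kilodaltons to megadaltons, whereas small oligomers can predominate early or after in vitro amplification. Results vary between labs, so check every preparation.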